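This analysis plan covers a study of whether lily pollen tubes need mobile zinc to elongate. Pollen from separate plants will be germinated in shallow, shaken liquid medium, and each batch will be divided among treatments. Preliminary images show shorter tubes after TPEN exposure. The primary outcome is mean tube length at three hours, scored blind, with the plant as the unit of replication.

The customary first comparison would be TPEN against TPEN plus zinc. It cannot identify the metal, because in aerated medium TPEN also extracts firmly bound Cu(I), locking it up as Cu(II), and zinc prevents this as well. Each batch will therefore receive vehicle, TPEN, the cell-permeant Cu(I)-selective chelator PSP-2, and PSP-2 with equimolar Cu(I), at doses piloted for pollen viability. We will implicate copper if PSP-2 shortens tubes relative to both vehicle and its loaded form. We will provisionally favour zinc only if TPEN alone acts and PSP-2 demonstrably depletes copper.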